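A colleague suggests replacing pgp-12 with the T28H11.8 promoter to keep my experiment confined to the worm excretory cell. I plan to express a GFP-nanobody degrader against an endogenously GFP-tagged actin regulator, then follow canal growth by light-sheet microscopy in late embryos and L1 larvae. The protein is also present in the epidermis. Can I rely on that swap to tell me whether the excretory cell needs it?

Canal defects in this design arise from protein loss wherever the degrader is made, whichever cell you happen to film. Existing pgp-12 reporters are active in additional embryonic tissues, so with that promoter a stalled canal could be responding to depletion elsewhere.

The swap is well founded. A reporter driven by the 785 bp upstream of the T28H11.8 start codon is detectable in the excretory cell alone, in embryos as well as larvae. It is on by threefold, and using this promoter for ZIF-1 depletion produces canal defects by L1. Your construct's pattern and your nanobody's efficiency could differ.

Coexpress a red reporter from your construct at its working copy number, and image the whole animal throughout canal growth. Confirm that GFP fades in the excretory cell and persists in the epidermis. Include tag-only and degrader-only animals. If a lumen still opens, lingering protein may be responsible, so restrict your conclusion to later growth.

Make the swap, and assign growth defects to the excretory cell once your line passes those checks.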